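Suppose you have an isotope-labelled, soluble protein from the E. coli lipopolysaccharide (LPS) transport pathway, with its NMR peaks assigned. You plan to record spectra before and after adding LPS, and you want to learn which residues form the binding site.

**Which LPS should you try first?**

Choose smooth LPS, which carries O-antigen. At 0.8 mg/mL it gives small, mappable shifts in such proteins, whereas rough LPS can show no binding even in detergent.

**Does it work by supplying more monomer?**

Not necessarily, since it still aggregates. Whether dispersal or chemistry explains the contrast is unsettled.

**How should you add it?**

Begin near 0.1 mg/mL, dividing each peak's intensity by its LPS-free value before adding more. Some sugar- or membrane-binding proteins lose signals widely, which locates only a domain. If intensities hold, continue to 0.8 mg/mL.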